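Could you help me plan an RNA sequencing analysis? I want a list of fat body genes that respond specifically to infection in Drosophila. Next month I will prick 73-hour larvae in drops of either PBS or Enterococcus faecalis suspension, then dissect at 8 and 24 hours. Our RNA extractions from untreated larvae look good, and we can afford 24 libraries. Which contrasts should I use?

Change the wounding before you spend anything on libraries. Both of your drops are aqueous, and pressurized larvae punctured in them commonly expel gut and fat body. No contrast can reliably remove the resulting tissue damage.

Briefly coat rinsed larvae with bacteria at OD600 10, then transfer them to 50 µL of mineral oil on about eight parafilm layers. Uninfected animals enter clean oil directly. Wound beneath the oil, laterally in abdominal segment 7 or 8, with an approximately 1 µm tungsten tip. Keep all groups in oil on ice for ten minutes before feeding. Exclude any with extruded organs, and require a melanized clot when collecting wounded animals.

No yield figures support this practice yet, so first count extrusions and overnight survivors in a practice batch.

Allocate four independent replicates each to unwounded, sterile and septic groups at both times. Septic versus sterile is your main contrast, while sterile versus unwounded reveals the injury response. Since injury also induces immune genes, establish infection separately through host-normalized 16S rRNA above the uninfected background.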